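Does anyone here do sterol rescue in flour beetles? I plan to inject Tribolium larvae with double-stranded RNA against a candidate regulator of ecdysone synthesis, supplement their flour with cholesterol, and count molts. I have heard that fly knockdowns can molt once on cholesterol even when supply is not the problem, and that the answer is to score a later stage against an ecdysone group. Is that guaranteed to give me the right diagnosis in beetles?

No, it is not guaranteed. The effect is known in Drosophila with prothoracic gland RNAi, specifically vvl and kni knockdowns driven by phm-Gal4. Cholesterol or 7-dehydrocholesterol gets most of those larvae to a small second instar, a stage some reach anyway, whereas ecdysone efficiently gets them to the third. Residual pathway activity is the probable cause. That gives you a reason to check in beetles, but fly stages and doses may not carry over.

Set up replicated vehicle, cholesterol and ecdysone groups, with control RNAi animals alongside. Add a cholesterol-trafficking knockdown if you have one, to test your sterol delivery. Record size and every molt, since stopping at the first would hide the difference between brief compensation and full recovery. Confirm that ecdysone rescues, then compare cholesterol with it at a stage that hormone-treated animals reach and vehicle animals rarely do.

Get that hormone control working before interpreting anything. Then suspect supply if cholesterol restores normal development, and leave the defect unassigned if it buys only one undersized molt.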